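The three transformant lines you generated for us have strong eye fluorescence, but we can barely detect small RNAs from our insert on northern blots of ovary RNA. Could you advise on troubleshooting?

Most likely the insert is present but makes few small RNAs. The eye marker has its own promoter, so it says little about expression in ovaries. With all three lines affected, I would suspect the construct or a shared landing site first, then the blot.

The quickest way to separate these is to reprobe your membrane for an endogenous ovarian piRNA and a miRNA such as miR-184. If both are strong, run RT-qPCR for your insert on DNase-treated ovary RNA, including a no-RT control.

Little transcript suggests an expression problem. UASt works poorly in the germline, so use UASp or UASz with nanos-GAL4 or the maternal triple driver. Plenty of transcript suggests poor processing. An ordinary transgene rarely makes piRNAs unless it sits in a cluster or carries a trigger, such as a target site for an abundant piRNA. If yours is a hairpin, sequence it from the flies, since inverted repeats can rearrange.

If the controls are weak too, load 20 to 30 micrograms of TRIzol-extracted ovary RNA from young, yeast-fed females on a 15% urea gel. Avoid standard cleanup columns, which lose small RNAs. Transfer to neutral nylon, crosslink with EDC for better sensitivity, and hybridize oligo probes at 37 to 42 °C. Even with good controls, a single oligo can miss piRNAs spread across an insert, so try pooled oligos or a hydrolyzed riboprobe for each strand. A dilution series of a matching synthetic RNA, 5′ phosphorylated for EDC, will show your detection limit.

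If the insert is already in a germline cluster, check the direction of your crosses. Maternally deposited piRNAs help initiate production, so levels can start low after paternal transmission. Retest after three or four generations through females.

Should the signal remain marginal, sequence ovary small RNAs from one line and the uninjected strain before rebuilding anything. That will distinguish 21 nt siRNAs from 23 to 29 nt piRNAs and degradation products.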